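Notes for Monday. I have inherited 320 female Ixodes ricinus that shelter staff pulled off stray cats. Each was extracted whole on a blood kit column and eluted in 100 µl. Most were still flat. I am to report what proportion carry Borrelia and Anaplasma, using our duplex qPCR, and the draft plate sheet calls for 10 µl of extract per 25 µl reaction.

These ticks were attached, so even flat, column-purified ones may inhibit. I would see no Cq delay, because affected extracts tend to fail completely, sometimes for only one target, and pass as uninfected. I will use 2 µl per 25 µl, in duplicate. Labs report mixed results, so first I will spike both targets into 40–50 negative extracts covering all feeding stages, at 2, 5 and 10 µl, beside a spike-only control. I will count failures per target and accept only a volume with none, going lower if necessary.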